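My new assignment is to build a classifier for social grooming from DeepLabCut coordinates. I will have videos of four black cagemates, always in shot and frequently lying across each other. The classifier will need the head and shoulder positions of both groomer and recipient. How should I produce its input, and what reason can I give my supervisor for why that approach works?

Most people would try multi-animal DeepLabCut, but it drops keypoints in pileups. I'll correct its identities, draw them as colored markers, and train a single-animal EfficientNet_b0 project on that video, with separate parts per mouse.

That recovers more correct points, though the cause is unsettled. Always outputting every named point might explain it, as might the different network or the hand-corrected markers.

I'll compare both on hand-labeled, held-out grooming scenes, dividing correct points by all true points. Misplacements can rise, so I'll switch only if the score improves and they remain tolerable.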